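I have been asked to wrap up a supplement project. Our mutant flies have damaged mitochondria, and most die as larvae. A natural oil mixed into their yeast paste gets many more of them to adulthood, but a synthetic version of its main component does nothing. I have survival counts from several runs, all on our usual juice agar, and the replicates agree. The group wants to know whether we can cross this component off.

Writing "inactive" today could turn a false negative into a conclusion. Our agar contains nipagin, an antifungal that can harm mitochondria. If the synthetic preparation is mildly toxic too, the combined burden could erase its whole benefit. Having nipagin in every group does not cancel an interaction, and the oil could rescue despite it.

So before I reject or reformulate anything, I need agar with and without nipagin. On each, I will give mutants and healthy larvae plain paste, the synthetic component or the oil, keeping dose and delivery unchanged. I will start with five fresh plates of 25 first-instar larvae per condition and record microbial growth.

Benefit is supplemented minus unsupplemented survival on the same agar. Masking is benefit without nipagin minus benefit with it, and I will estimate its uncertainty using plates as replicates. Equal improvement everywhere would only mean that nipagin is harmful. Losses among supplemented healthy flies would suggest adverse effects.

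The evidence comes from one mutant, and the mechanism is untested. If the component still fails, I will examine purity, dose, uptake and combinations.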